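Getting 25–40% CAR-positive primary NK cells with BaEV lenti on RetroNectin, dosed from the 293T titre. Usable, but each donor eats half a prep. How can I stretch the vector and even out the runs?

Your efficiency is respectable, and the biggest saving is probably in transducing fewer cells early, then expanding them. Activation raises the BaEV receptor ASCT2, so fix the timing across donors. Start with day four or five in IL-2 (about 500 IU/ml) plus IL-15 (10 ng/ml), or after feeder stimulation, and transduce just 0.25 to 0.5 million cells per well of a 24-well plate.

Next, find the lowest useful dose, because 293T titres predict NK transduction poorly. Run your current dose, a half, a quarter and an eighth on two or three donors in 96-well format. Read CAR at about day seven, as early staining can reflect carried-over protein. If you're on the plateau, you can cut the dose with little loss.

If you aren't already spinning, load vector onto the RetroNectin at 1,000 to 2,000 g for two hours at 32°C, then add cells in a small volume. Vectofusin-1 at 10 µg/ml is a good alternative to compare alongside it.

For consistency, pool preps, freeze single-use aliquots and titre each lot on NK-92 or a banked reference donor. Some donor variation will remain, so enrich CAR-positive cells if you need matched products, or dilute with mock-transduced cells to a common percentage.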